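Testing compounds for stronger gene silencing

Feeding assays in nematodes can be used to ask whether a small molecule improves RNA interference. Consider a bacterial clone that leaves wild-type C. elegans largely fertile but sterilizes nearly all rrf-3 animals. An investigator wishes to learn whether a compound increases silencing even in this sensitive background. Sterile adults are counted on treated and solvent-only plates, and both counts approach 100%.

Nearly complete sterility can reflect a dose only just above threshold. Withdrawing a third of the RNAi bacteria may then restore most fertility, so logarithmic dilutions overshoot.

Blend the clone with equally dense empty-vector culture to give 100%, 85%, 75%, 67% and 50% RNAi by volume. Test the compound on the strongest blend that sterilizes about 5–20% of solvent controls, including compound plates without RNAi. This low baseline leaves ample room for enhancement. Because support for the range is limited, run the pilot for each clone and dilute further if sterility persists.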